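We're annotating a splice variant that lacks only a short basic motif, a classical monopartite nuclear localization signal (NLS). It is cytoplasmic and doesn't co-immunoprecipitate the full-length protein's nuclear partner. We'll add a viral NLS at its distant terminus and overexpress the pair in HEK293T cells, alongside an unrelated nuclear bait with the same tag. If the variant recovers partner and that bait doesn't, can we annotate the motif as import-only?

Most people would worry about sticky beads or tags, but your unrelated bait covers that. My concern is that you're exchanging like for like and scoring only the final result, which an alternative mechanism could preserve. Think of an uncoordinated mouse that crawls across a beam: its time can be normal although its walking isn't.

Your viral NLS possibly provides the crawl, binding where the native basic motif would. The evidence is thin, but your annotation could erase a real function.

So no, even distant rescue leaves the binding role unresolved. Take the full-length protein, add no NLS, and mutate position three of the motif's four-residue core, where importin is least demanding. Test alanine and a milder residue, confirming nuclear localization and comparing co-immunoprecipitation with both natural forms. If a nuclear mutant loses the partner, annotate the motif as contributing to association. If neither does, leave that role open.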